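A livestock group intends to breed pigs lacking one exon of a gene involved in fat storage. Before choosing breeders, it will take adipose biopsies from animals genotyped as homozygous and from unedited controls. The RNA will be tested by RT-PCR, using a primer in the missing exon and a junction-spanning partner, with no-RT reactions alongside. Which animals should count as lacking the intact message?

A quick reading would treat any band as a failed edit, and could exclude a sound breeder. The better test follows from the history of the molecules.

First, a spliced mRNA can be copied into DNA and inherited at a new location. This retrocopy has its exons already joined, so both primers may fit it. Next, editing the parent leaves that location untouched. Finally, if the copy is transcribed, its RNA produces a band only after reverse transcription, exactly as the parent's would. This happens in mouse Rap1a knockouts, although its frequency elsewhere is unknown.

What separates the sources is the mutations each has acquired. Therefore, search pig assemblies with the spliced message, find matches lacking its introns, and place the primers around distinguishing bases. If an edited animal gives a band with a blank no-RT reaction, sequence it together with control product, cloning mixed products first.

Where parental sequence appears, postpone breeding and examine sample purity, genotype and the deletion. Where all the sequence matches an intronless locus, retain the pig as a breeder.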